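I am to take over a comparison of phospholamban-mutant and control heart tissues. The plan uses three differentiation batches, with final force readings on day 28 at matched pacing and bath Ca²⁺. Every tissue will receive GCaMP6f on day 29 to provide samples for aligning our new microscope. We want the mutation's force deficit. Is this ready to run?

A probe going into every sample makes me pause, because probes can change the living machinery they contact. MitoTracker Green, for instance, can depress a mitochondrial enzyme's activity when cells are stained before the assay. The counterpart here would be weeks of GCaMP6f strengthening mutant tissue, probably by buffering Ca²⁺, and slightly weakening controls, so that the deficit looks small.

But that requires the sensor to be present before or during the measurement. Mine arrives a day after the last force reading, and the later images serve only to align optics.

I will run the plan as written, and report one minus the ratio of mean mutant to mean control force, accounting for batch.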